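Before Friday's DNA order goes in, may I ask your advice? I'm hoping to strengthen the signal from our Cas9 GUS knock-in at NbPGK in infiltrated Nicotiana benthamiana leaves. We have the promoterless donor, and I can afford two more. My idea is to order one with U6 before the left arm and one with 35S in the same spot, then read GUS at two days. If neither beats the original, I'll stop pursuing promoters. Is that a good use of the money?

Replace the 35S order with a donor carrying U6 in reverse at the right end. In your assay, that position yields about fourfold more signal, whereas U6 on the left yields no detectable improvement. Your current pair would miss this gain, and other promoter classes are untested here, so moving U6 comes first.

Clone both U6 donors into the vector used for your promoterless one, infiltrate all three side by side, and normalize to the promoterless reading over three independent experiments. Order forward-left and reverse-right U6 on Friday, and continue with the better performer, which should be the right.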